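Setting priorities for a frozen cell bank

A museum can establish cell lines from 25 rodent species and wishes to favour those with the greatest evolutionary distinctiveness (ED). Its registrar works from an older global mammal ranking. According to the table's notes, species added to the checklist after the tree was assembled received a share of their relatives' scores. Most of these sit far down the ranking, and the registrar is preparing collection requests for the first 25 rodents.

The telling detail is that some species received a share of their relatives' scores. This kind of imputation tends to underestimate ED, often by a third to a half, so a rodent well below the cutoff may deserve a place. Scores derived directly from the tree can remain sound despite its gaps. Nor are imputed values always low, since genus or family means tend to err upwards.

Label each score by origin. Using the best-sampled dated phylogeny of the whole clade, hold the molecular relationships fixed and generate many complete trees, with absent species placed within their genus or family. For every tree, calculate ED = Σ(L/n) from root to tip, where L is branch length and n counts that branch's descendant species. Choose by median ED, noting how often each rodent reaches the top 25.

Reported biases are inconsistent, so check the median log(old/new) for each score type in rodents. Where recalculation is impractical, seek independent divergence dates before rejecting an imputed species, and leave it unresolved if there is no evidence either way.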